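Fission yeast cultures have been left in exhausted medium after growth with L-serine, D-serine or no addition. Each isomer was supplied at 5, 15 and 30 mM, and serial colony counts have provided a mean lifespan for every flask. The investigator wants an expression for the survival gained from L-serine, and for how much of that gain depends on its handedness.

Each lifespan contains a baseline plus a supplement effect, even with D-serine. Calling the untreated mean U, it follows at each dose that

L − U = (L − D) + (D − U).

The stereospecific advantage, L − D, equals the total only when D − U vanishes. In budding yeast, on narrow evidence, that holds at 5 mM. At 10–30 mM, D-serine extends life, less than L-serine, without replacing it nutritionally or, at 10 mM, moving pH. Excluding mechanisms therefore cannot eliminate that term. For fission yeast, estimate it at every dose, in pathway mutants too.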